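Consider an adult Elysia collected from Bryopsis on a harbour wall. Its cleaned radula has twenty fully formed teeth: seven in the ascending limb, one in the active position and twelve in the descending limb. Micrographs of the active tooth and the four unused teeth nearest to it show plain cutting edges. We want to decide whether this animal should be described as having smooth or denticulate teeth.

Teeth form one after another, travel along the ascending limb, serve in feeding and retire into the descending limb. If all began identical and changed only through wear, one unused tooth would represent them all. But an old descending tooth can be denticulate when the active tooth is smooth, so age is not a dependable guide.

Each tooth is therefore a separate observation. If just one of N teeth has denticles, and it is equally likely to lie anywhere, inspecting k teeth misses it with probability 1 − k/N. Here that is 1 − 5/20, or 75%. Only wider coverage reduces this risk.

It follows that you should image every accessible, fully formed edge in both limbs, using scanning electron microscopy to resolve fine denticles. Number outward from the active tooth. Score each as denticulate, smooth after tilting, or unscorable, and report denticulate over scorable counts per limb.

One clearly denticulate tooth proves that the animal makes denticles. If smooth teeth accompany it, report a mixed radula, and do not separate species on this character alone. The frequency and cause of mixing are unknown, so repeat with several adults.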